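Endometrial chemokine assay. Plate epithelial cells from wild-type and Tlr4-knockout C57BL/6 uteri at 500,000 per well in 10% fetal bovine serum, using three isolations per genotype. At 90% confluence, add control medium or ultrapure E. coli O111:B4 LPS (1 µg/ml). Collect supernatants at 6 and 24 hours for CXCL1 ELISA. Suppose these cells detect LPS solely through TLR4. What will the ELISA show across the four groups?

Let's start with what an LPS challenge relies on. The familiar version uses macrophages, which have TLR4, MD-2 and plenty of membrane CD14. Epithelial cells often have less CD14 and can polarise, so we should ask whether LPS will reach a working receptor. Here, the 10% serum supplies soluble CD14 and LPS-binding protein, the dose is a generous 1 µg/ml, and a 90% confluent culture on plastic is not a sealed barrier. Delivery would have to fail almost completely to erase the response, which is unlikely. CXCL1 is also a suitable output, since uterine epithelium readily secretes it to recruit neutrophils.

Next, could the knockout cells be flat because they cannot mount any innate response? That would require a defect in shared signalling or chemokine secretion. Deleting Tlr4 removes one receptor and leaves MyD88, NF-κB and the Cxcl1 gene intact, so we have no reason to expect such a defect. An IL-1 or Pam3CSK4 well would demonstrate competence, but it wouldn't change our prediction.

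We might also worry about the opposite outcome, with contaminating lipoproteins stimulating knockout cells through TLR2. That happens with crude LPS, but the ultrapure preparation should leave too little to matter.

So we draw one high bar and three low ones. Wild-type cells with LPS should release clearly more CXCL1 than wild-type cells in control medium, probably detectably by 6 hours and with more accumulated by 24 hours. Knockout cells with LPS should match knockout cells in control medium at both times. The three low groups should show basal secretion that may rise with time, and the two genotypes' baselines need not be identical.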